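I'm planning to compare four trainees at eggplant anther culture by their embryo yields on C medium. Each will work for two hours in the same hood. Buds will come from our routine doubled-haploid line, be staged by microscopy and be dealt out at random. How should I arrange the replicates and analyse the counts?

Uneven bud age is the obvious worry, but staging and random allocation take care of it. What catches my eye is one recipe serving for every entry in a ranking. That is unfair when the materials have different requirements. In nanopore recording, for example, an oil pretreatment that seals lipid membranes can leave lipid-polymer ones leaking, making the polymer look bad.

Likewise, some eggplant genotypes only form callus on C, although they give embryos on half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside. To distort a ranking, however, that requires different genotypes. Your trainees share one, so the medium favours nobody.

Stay with C. Have each trainee plate three dishes of 15 anthers per session, over several sessions, rotating their order. Compare normal embryos per plated anther, treating dishes as replicates and sessions as blocks.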